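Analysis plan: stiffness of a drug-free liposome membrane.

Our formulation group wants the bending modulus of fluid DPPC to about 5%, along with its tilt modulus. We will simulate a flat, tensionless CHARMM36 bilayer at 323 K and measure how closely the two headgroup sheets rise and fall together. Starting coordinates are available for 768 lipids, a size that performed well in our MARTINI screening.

We will rebuild with at least 1,800 lipids and budget a microsecond or more. CHARMM36 leaflets decouple near qd = 0.82 nm⁻¹, against MARTINI's 1.1, leaving 768 lipids only two wavevector magnitudes below 0.9qd regardless of run length. Three unknowns require at least four.

Within that window, we will fit the leaflet height cross-spectrum C(q) using L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], where L is the box side, freeing qd alongside both moduli. Because this sizing is thinly tested, we will recount using the fitted qd and enlarge if necessary.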